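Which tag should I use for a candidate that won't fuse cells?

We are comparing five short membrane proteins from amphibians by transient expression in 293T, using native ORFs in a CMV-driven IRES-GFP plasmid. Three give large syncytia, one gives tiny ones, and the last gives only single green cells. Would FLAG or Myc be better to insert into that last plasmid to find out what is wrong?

Use neither yet. Weak fusogens can score negative simply because IRES-GFP sits downstream, and a tag can impair them further. Your GFP is translated separately, so it cannot show that enough candidate protein was made.

Delete the cassette, leave the ORF untagged, and judge activity from that plasmid. Put a GFP plasmid in separate wells, include positive and empty-vector controls, and find syncytia with nuclear and F-actin stains. Nobody knows how common this problem is, so score your original plasmid alongside at identical times. If both fail, move on to expression and localization.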